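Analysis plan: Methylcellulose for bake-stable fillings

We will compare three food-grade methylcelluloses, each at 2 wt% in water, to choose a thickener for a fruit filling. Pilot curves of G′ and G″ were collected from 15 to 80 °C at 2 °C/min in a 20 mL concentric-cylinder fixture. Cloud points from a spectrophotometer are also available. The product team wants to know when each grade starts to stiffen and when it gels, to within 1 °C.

The primary analysis will establish which heating rates give a stable onset. Fresh, fully cold-hydrated portions of each grade will be run at 0.2, 0.5, 1 and 2 °C/min. We will report G′ upturns only from the slow range where successive rates agree within repeatability. If there is no such range, we will go slower or report the onset as rate-dependent.

Pilot values will not be adjusted downward for supposed sample lag. Fast heating can already make them too low if the sensor warms behind the liquid, while slow association could push them upward. An immersed thermocouple will measure the thermal part, expected to be about rate × (sample lag − sensor lag). Turbidity trends will not serve as corrections, because they can run the opposite way.

The upturn will provisionally be labelled a pre-gel onset. Gelation will be assigned separately, where isothermal sweeps show frequency-independent tan δ.

Evidence for low readings is mixed and comes from another polymer, so we will verify both the shift's direction and the order of stiffening, gelation and clouding.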